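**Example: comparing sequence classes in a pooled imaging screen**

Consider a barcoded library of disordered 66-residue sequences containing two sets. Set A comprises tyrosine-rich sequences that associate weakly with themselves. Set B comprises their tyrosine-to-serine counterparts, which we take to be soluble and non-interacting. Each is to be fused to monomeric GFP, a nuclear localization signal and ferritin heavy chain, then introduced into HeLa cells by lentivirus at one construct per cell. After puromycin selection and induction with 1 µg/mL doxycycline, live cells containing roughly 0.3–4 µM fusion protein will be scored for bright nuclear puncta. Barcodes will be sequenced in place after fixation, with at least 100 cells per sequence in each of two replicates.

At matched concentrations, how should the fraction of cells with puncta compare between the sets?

Let's start by counting particles. Ferritin heavy chain assembles into 24-subunit cages, so 0.3–4 µM fusion gives us roughly 12–170 nM cages, each displaying up to 24 test sequences. A tyrosine-rich 66-mer that associates weakly would probably stay dissolved alone at these concentrations. With, say, five to ten tyrosines per chain, however, a cage carries roughly 120–240 sticky residues and can hold several neighbours at once. The serine versions have the same geometry without those contacts.

Could the scaffold give us puncta by itself? A cage is about 12 nm across before decoration and carries 24 GFPs. We have roughly 7–100 cages per cubic micrometre, diffusing quickly enough to blur together during an ordinary exposure. That gives a diffuse glow, whereas a bright punctum needs many cages gathered together. To erase the comparison, the scaffold would have to cluster in most cells regardless of its passenger. Ferritin cages are soluble, closed shells, and monomeric GFP removes the obvious bridge between them, so that is unlikely. Set B also carries the identical scaffold and shows us any background directly.

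Could we run short of valence because the cell's own ferritin joins the cages? Some mixing is plausible, particularly at the lowest expression. But even an equal supply of native subunits would leave about 12 test chains per cage, and the induced fusion should increasingly dominate as expression rises. That could shift the threshold for the weakest sequences, but it gives us no reason to expect the classes to converge across the range.

At matched concentrations, we should therefore see a clearly higher fraction of cells with puncta in set A, generally rising with concentration and with thresholds that vary by sequence. Set B should stay mostly diffuse, near background. We can attribute the difference to tyrosine-dependent association on this multivalent scaffold.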